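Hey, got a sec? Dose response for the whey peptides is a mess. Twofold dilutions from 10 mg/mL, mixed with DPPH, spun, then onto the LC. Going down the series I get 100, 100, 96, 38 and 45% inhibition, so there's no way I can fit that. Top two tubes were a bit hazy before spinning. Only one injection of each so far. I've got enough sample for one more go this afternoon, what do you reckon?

I reckon your range is mostly too high. The top three points have used up essentially all the DPPH, and 38 versus 45% could just be scatter with single injections. Assuming the series ends at 0.625 mg/mL, the midpoint is probably around 1 to 1.5. The jump from 38 to 96% is steep, though, so the 1.25 tube may be off, or precipitate may be dragging DPPH down and inflating the top values.

If you still have the tubes, look at the pellets first, since purple suggests DPPH was spun out. Check the integration of the bottom two and reinject each twice. They will have reacted further, but disagreement between back-to-back injections points to the LC, which you should fix before using more sample. If you run a water-rich gradient, inject a half-strength control too. Much less than half the area suggests the run itself is consuming DPPH and inflating inhibition, in which case use isocratic 80% methanol today.

Then I'd do this:

1. Make 2.5, 1.8, 1.25, 0.9, 0.6, 0.3 and 0.1 mg/mL directly from one stock. Prepare duplicate reactions, scaling down the volume if needed.
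2. Keep the DPPH concentration as before and the solvent identical in every tube. Try the 2.5 tube and a control first. If either clouds, aim for about 50 to 60% methanol throughout, since peptides drop out in high methanol and DPPH does in mostly water. Changing solvent can shift the curve, so don't pool the two runs.
3. Stagger the mixing by your LC cycle time so every tube gets the same incubation in the dark and the same spin. Peptides react slowly, so extra time in the queue could explain that 45%.
4. Run in mixed order, with DPPH controls containing your sample buffer at the start, middle and end. Finish one full set before the duplicates in case time runs out.

Fit only the tubes that stayed clear, and check that the controls agree within about 5%. If it still won't fit, interpolate between the points either side of 50% and report an approximate IC50 with the DPPH concentration and reaction time.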